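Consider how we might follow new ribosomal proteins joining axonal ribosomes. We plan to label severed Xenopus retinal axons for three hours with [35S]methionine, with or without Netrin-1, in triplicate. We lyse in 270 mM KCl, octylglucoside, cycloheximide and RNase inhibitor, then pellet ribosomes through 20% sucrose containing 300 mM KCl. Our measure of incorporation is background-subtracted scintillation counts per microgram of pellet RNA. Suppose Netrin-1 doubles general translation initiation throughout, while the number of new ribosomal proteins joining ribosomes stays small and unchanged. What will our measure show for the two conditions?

We will see more counts per microgram of RNA with Netrin-1, probably approaching twice the control value, even though incorporation of ribosomal proteins has not changed.

The reason is that our pellet contains unfinished polypeptides. Cycloheximide stalls ribosomes with their nascent chains attached as peptidyl-tRNA. High salt and detergent remove many loosely bound proteins, but these chains remain anchored in the exit tunnel and travel through the sucrose. They include every kind of protein being translated, and scintillation counting cannot distinguish them from finished ribosomal proteins.

Their contribution is large. Each translating ribosome carries a freshly labelled chain of roughly a couple of hundred residues, whereas we have supposed that few ribosomes acquire a new structural protein. If elongation is unchanged and spare ribosomes are available, doubling initiation roughly doubles the number carrying a chain. Pellet RNA, which is mostly ribosomal, stays about the same. The constant contribution from true incorporation only brings the ratio somewhat below two, and background subtraction does not remove the chains.

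To measure joining, we should omit cycloheximide, release nascent chains with puromycin in high salt, and purify the separated subunits on a gradient, which also separates them from most messenger RNA complexes. We should then resolve their proteins on gels and quantify label in full-length ribosomal proteins relative to ribosomal RNA. That measure should be low and similar in both conditions.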